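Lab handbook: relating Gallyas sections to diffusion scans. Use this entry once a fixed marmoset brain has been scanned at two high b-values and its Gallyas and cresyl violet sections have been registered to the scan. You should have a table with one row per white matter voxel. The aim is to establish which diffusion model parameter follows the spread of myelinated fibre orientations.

1. Plot myelin dispersion against myelin area fraction, because dispersed regions usually hold less myelin.
2. Regress each shell's mean and anisotropy on both stains' centred densities and dispersions together, with an intercept. Fitted alone, dispersion inherits density's small mean shift and can convincingly mimic extra-axonal space replacing axons.
3. Match the adjusted slopes to simulated parameter changes, because these slopes hold measured density constant.
4. Confirm that the dispersion effect leaves every shell's mean nearly flat, as pure dispersion must. Validation is limited, so check each brain.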